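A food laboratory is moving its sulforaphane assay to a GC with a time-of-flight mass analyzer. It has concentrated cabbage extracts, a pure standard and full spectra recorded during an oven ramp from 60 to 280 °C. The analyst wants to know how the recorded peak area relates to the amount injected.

Follow the molecules through the instrument. For approximately first-order decomposition, the fraction surviving each zone is exp(−kt), where t is residence time and k rises with temperature.

In a 225 °C inlet split 20:1, t is brief and the loss is typically below 1%. Passage through a 290 °C transfer line is also too quick to matter. In the column, t is minutes, so cooling the other zones leaves the longest exposure untouched, whichever analyzer follows. We must therefore reduce k in the column by holding the oven at 150 °C until sulforaphane has eluted.

Next consider the faster-moving product, 3-butenyl isothiocyanate (m/z 113). Molecules formed in the inlet start together and make one sharp, early peak. Those formed along the column start at different places and make a hump preceding sulforaphane.

It follows that the estimate from peak areas, percent degradation = 100 × product / (product + sulforaphane), understates the loss until that hump is gone.

Column rate constants are not established, so inspect your standard's entire m/z 113 trace before calibrating.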